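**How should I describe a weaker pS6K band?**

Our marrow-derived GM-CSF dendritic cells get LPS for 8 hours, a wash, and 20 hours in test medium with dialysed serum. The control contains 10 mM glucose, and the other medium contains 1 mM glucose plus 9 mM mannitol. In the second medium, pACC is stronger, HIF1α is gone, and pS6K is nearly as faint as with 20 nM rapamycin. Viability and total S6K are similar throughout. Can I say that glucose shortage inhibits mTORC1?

**Best answer**

The detail that matters is that you made up the difference with mannitol. It balances osmolarity but gives these cells no useful fuel, so your second medium imposes a real glucose shortage. Your reading is right.

Replacing glucose causes trouble when the substitute is galactose. Activated dendritic cells in galactose stop making nitric oxide and respire enough to keep AMPK off. Their mTORC1 then stays active, hiding its response to glucose shortage. You have supplied no such sugar, so there is nothing to redesign.

Go ahead and normalise pS6K to total S6K, compare the media within each independent marrow preparation, and show rapamycin as the reference for inhibited mTORC1. Present pACC and viability alongside, since they support energy stress in living cells. Rest the claim on pS6K, because HIF1α can disappear even while mTORC1 is active.

You can write that lowering glucose to 1 mM inhibited mTORC1, with accompanying AMPK activation. State the harvest time, since these samples say nothing about the first few hours.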